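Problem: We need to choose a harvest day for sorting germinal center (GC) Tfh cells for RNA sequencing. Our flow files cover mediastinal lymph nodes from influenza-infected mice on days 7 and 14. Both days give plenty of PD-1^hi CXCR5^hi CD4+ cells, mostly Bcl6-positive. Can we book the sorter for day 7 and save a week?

The usual practice accepts this gate as GC-Tfh, but it fills before GCs exist. Day 7 occupants carry only intermediate Bcl6, like PD-1+ CXCR5+ cells, so you would sequence an earlier stage. Expect far more Bcl6 in the same gate around day 14.

Compare Bcl6 mean fluorescence intensity across naive, intermediate and high gates with fixed boundaries. Sort when the high gate clearly exceeds the intermediate gate and both GC B cell counts and GL7+ IgD-negative areas confirm GCs. Findings differ between labs, so pilot both days first.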